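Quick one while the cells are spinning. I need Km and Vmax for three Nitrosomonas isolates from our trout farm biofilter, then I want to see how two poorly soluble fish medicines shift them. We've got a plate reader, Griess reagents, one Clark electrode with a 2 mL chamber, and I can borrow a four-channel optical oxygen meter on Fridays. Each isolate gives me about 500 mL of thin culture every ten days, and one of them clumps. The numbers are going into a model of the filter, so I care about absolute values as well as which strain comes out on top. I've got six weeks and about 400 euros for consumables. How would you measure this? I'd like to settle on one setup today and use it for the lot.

I'd measure initial nitrite production in shaken glass vials, using Griess on the plate reader. It suits thin cultures, tolerates clumps and avoids losing medicines into electrode membranes.

1. Wash and resuspend cells at your filter's pH and temperature, dispersing clumps gently, since they inflate apparent Km.
2. Run eight ammonium concentrations from 5 µM to 5 mM in duplicate, measuring background ammonium.
3. Sample four times over 30 to 60 minutes, diluting cells to keep consumption below 15%.
4. Fit Michaelis-Menten curves for three harvests each, normalizing to protein. Use solvent-free curves for your model, since even 0.1% DMSO can lower both Km and Vmax. Your model will also need the filter's nitrifier biomass.
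5. Repeat with two soluble doses of each medicine, added in a volatile solvent and dried before adding buffer, alongside solvent blanks. If you need DMSO instead, compare curves with and without it, as its effect isn't consistent.

Pilot one isolate first, checking nitrite standards with each medicine for interference.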